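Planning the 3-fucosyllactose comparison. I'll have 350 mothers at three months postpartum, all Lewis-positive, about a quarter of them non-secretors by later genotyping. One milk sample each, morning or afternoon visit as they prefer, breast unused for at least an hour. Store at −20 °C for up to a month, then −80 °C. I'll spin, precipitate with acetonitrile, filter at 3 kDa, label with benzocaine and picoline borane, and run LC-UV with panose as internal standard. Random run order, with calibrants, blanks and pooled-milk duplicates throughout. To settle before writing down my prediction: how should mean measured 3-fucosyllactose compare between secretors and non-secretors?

In 3-fucosyllactose the fucose sits on the reducing glucose, close to where the label attaches, so this sugar may not label with the same yield as panose. Could that distort the comparison? It would have to affect secretor and non-secretor milk differently. Calibrants taken through the same reaction correct for the yield, and with excess reagent any remaining proportional error should be shared by both groups. Lactose dominates the demand for label and is similar in both. I can let that go.

The direction follows from the enzymes. Secretors have active FUT2, which uses GDP-fucose and lactose to make large amounts of 2′-fucosyllactose and also diverts material into difucosyllactose. Non-secretors lack that competing route. All these mothers are Lewis-positive, so they have active FUT3, a major source of 3-fucosyllactose, and more fucose goes into that product when FUT2 is absent.

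I expect about 88 non-secretors and 262 secretors. As rough estimates for three months postpartum, their means should be around 2 to 2.5 g/L and around 1 g/L, respectively. Individual values will overlap, but the gap should be far larger than variation from visit time or the assay, and these numbers are ample to detect it. I'll report both means and their ratio with a confidence interval.

My prediction is that mean measured 3-fucosyllactose will be clearly higher in non-secretors, by roughly two- to threefold.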